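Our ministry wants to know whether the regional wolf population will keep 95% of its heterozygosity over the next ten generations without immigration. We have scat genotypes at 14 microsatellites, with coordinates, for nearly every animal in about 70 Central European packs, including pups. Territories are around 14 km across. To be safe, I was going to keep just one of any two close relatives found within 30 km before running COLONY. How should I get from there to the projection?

Retention is (1 − 1/(2Ne))^10, so first get effective size, Ne, right. Thin first-degree relatives only within one territory, here 10-15 km. Removing more kin should theoretically raise sibship Ne, but in a near-census, widening to 25 km can cut it by a third or more, exaggerating your projected loss. Evidence for this is limited, so run 5, 10, 15 and 25 km, reporting each estimate and sample size. Before projecting, check against demographic Ne, which for your wolves is roughly the pack count of 70.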